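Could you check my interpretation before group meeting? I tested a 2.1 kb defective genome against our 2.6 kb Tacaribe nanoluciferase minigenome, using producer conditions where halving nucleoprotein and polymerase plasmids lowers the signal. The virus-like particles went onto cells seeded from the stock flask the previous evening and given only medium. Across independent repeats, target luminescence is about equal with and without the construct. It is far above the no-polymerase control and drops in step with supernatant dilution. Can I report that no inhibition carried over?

Dismissing this as a false negative would throw away a sound result. Inhibition can be hidden when target cells overexpress nucleoprotein and polymerase, probably because the surplus relieves competition for those proteins. Your targets came from the stock flask and received only medium, so they have no such surplus. Your controls also show that the readout clears background and responds to input. Go ahead with the ordinary analysis.

1. For each independent repeat, divide target luminescence with the defective genome by luminescence without it.
2. Average the log ratios, calculate a 95% confidence interval using the t distribution, and convert back to the ratio scale.
3. Plot the individual ratios alongside the background and dilution controls.
4. Report no detectable inhibition in target cells under these conditions. Use the interval's lower limit to say how large a reduction remains compatible with your data.

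Little effect is plausible for a defective genome this long. Keep the conclusion to this construct, since shorter ones may inhibit. You do not need to redesign the assay.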